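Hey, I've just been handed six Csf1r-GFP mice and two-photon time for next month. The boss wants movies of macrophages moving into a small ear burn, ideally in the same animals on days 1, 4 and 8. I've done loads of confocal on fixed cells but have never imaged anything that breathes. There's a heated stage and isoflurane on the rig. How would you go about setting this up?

Use one mouse to practise getting a still, well-perfused ear, then pilot the burn on a second before starting the other four. Check that your animal protocol covers burns, analgesia, antibody injections and repeated anaesthesia.

1. Induce with 3 to 4% isoflurane and maintain at 1 to 1.5%. Apply eye ointment, monitor breathing and hold body temperature at 37°C.
2. Depilate briefly two days beforehand, since hair fluoresces and cream irritates.
3. Make a reproducible burn smaller than your field. A focal laser burn is easiest, while a heated pin better models contact injury. Ask your vet about buprenorphine, as NSAIDs alter inflammation.
4. Tape the ear gently to a warmed platform isolated from chest movement, under saline and a coverslip. Check that blood still flows.
5. Start at 920 nm with a 20× or 25× water objective, collecting GFP and collagen second harmonic signal. Keep power low, because pigment burns easily.
6. At the wound edge, take 60 to 100 µm stacks in 3 to 4 µm steps, every two minutes for 60 to 90 minutes.
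7. Save a tiled map of vessels and follicles to find the site again.

Csf1r-GFP also labels neutrophils, so small, fast cells on day 1 probably aren't macrophages. Later arrivals may not be either, since Ly6G+ cells in inflamed skin can accumulate late, look mononuclear and express GFP, F4/80 and CD68. Check whether burns do this by staining the pilot ear on day 4 and the rest on day 8 for Ly6G (clone 1A8) and Ly6C. Until then, say "GFP+ myeloid cells". If Ly6G+ cells are common in the pilot, label them during imaging with fluorescent 1A8 intravenously, keeping the dose low to avoid depletion.

Resident macrophages mostly extend processes, so expect accumulation between sessions to be clearer than migration within one.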